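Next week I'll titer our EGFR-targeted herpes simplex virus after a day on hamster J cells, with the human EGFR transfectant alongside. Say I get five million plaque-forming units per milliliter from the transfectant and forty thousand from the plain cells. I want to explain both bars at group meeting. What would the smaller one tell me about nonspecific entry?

By itself, it wouldn't give me an estimate. Something near 1% is what I should expect from this virus in plain J cells, and cetuximab knocks that yield down to background. The virus probably uses hamster EGFR, which fits with these cells staining with an antibody against human EGFR.

So I need to see what blocking does to each bar. I'll split both lines into no antibody, cetuximab at 83 µg/mL, and the same amount of isotype. The antibodies go on an hour early, stay through the 90-minute exposure, and remain for another 24 hours. I'll stain some plain cells as well.

If both antibodies shrink the small bar, I'll suspect a general antibody effect. If neither does, I can call it background only if my blocker works on the transfectant and either matches our targeting antibody or is known to block hamster EGFR. If only cetuximab shrinks it, as I expect, my slide will describe the lost portion as specific infection, probably through hamster EGFR.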